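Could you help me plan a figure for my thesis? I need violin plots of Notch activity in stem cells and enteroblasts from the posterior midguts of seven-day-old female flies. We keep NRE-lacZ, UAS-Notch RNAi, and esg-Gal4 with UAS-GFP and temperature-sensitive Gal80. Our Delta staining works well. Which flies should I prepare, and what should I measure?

Midgut stem cells have real Notch activity, but it is far weaker than that of enteroblasts and below what NRE-lacZ detects. With your present stock, the stem cell violin would mostly show noise. Request E(spl)mβ-lacZ, which reports both populations.

Cross it to your esg driver with and without Notch RNAi, keeping reporter dosage equal, and include reporter-free flies. Shift all adults from 18°C to 29°C for up to a week. Stain for Delta, β-galactosidase and DNA, then divide the small GFP-positive cells into Delta-positive stem cells and Delta-negative enteroblasts.

Set the exposure for the stem cells, adding a lower, cross-calibrated one if enteroblasts saturate. Take each cell's mean within an eroded three-dimensional mask, subtract the median of matching reporter-free cells, and plot every value.

The weak signal should essentially disappear with Notch RNAi. Check also that it is present in normal stem cells away from bright enteroblasts, which excludes spillover. Describe the difference between the violins qualitatively, because the reporter's linearity is not established.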